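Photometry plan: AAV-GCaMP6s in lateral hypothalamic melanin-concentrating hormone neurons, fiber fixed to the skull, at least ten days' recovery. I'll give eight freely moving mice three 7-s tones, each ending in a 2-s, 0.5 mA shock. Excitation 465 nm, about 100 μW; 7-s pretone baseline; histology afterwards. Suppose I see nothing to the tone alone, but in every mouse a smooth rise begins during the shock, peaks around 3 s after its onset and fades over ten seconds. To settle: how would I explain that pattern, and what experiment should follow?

The timing is the most useful clue. GCaMP6s rises over a few hundred milliseconds and decays over roughly one to two seconds, so firing through a 2-s shock should accumulate into a peak near or just after its end. A peak at 3 s and a ten-second tail fit that, with some continued firing or slow calcium clearance.

With only 465 nm excitation, movement is the obvious competitor, since mice jump when shocked. But fiber or cable movement usually produces abrupt, irregular deflections during the jumping. A smooth, same-direction wave peaking afterwards in all eight mice is a poor match.

Blood volume changes do operate over seconds. However, they typically shift fluorescence by roughly a percent or a few, and increased blood volume darkens the signal. Vasoconstriction could contribute to a small rise, but is a less likely explanation for the whole response. Bleaching at 100 μW is far too slow and goes the wrong way.

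I would read this as shock-evoked activation of the MCH population, assuming histology confirms selective expression and fiber placement. The tone evokes no detectable response, although three pairings with only five shock-free seconds each say little about later learned responses. Next, test what the activity does: inhibit these neurons optogenetically from shock onset through the response, roughly 15 s, against light-matched fluorophore controls, then measure conditioned freezing and extinction. A few GFP-only recordings, or an added 405 nm reference, would check the remaining optical contribution.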